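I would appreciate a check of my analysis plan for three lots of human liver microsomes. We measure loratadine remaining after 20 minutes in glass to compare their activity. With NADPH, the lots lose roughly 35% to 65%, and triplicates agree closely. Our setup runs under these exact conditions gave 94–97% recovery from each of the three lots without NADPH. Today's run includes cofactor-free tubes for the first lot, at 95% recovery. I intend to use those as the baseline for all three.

Use the shared baseline as you propose. Sharing becomes misleading when preparations lose different amounts of a hydrophobic drug by non-metabolic routes. Such differences can reach tens of percentage points and pass for turnover, even when glassware and protein match. Your setup runs have already shown equal recovery for these lots with this drug under these conditions, and today's control agrees with them.

For each lot, subtract the percentage of starting loratadine remaining with NADPH from the control's 95%. This gives NADPH-dependent depletion of about 30% to 60%, far above both the background loss and your replicate scatter. Parent measurements are therefore adequate, and you need neither a repeat run nor a metabolite assay for this comparison.

Present each lot's mean and spread as depletion over 20 minutes, since a single endpoint does not establish an initial rate. Include the setup recoveries in your methods so that readers can see why one control was enough. Recheck recovery when you bring in another lot or change the substrate.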